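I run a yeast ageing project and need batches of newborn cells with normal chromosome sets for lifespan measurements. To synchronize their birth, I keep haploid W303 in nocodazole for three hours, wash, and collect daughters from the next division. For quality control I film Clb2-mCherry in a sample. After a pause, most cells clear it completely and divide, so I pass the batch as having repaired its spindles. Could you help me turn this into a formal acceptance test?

Your test needs to show whether the checkpoint was still signalling when Clb2 began to fall. Clb2 loss establishes only APC/C activation. Reattachment can take up to an hour, and after an arrest like yours a majority of exiting cells may slip out with Mad2 still on kinetochores. They too can pause and divide. Modelling suggests that the arrest weakens as unattached kinetochores dwindle, so washing may even encourage escape, though that explanation is unproven.

I would validate the preparation this way.

1. Add Mad2-GFP to the reporter strain and record both colours from G1 through treatment and release. Use roughly eleven GFP sections at 0.3 µm spacing.
2. Find the start of sustained decline in each smoothed Clb2 trace, averaged over mother and bud after background subtraction.
3. Keep separate counts of cells that remain arrested and those losing under half their signal in 90 minutes.
4. Obtain a Mad2 index by deconvolving, maximum-projecting, filtering with a Laplacian of Gaussian, and taking the cell's highest value.
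5. Compare the index at degradation onset with 1.1 times the largest G1 value. Count cells below it as satisfied and those above as slipped, then repeat with slightly different cutoffs. Base acceptance on this classification.
6. Since you care about the daughters' chromosomes and Mad2 reports attachment indirectly, also track one fluorescently tagged chromosome. If it missegregates at frequency p, about 1 − (1 − p)^16 of divisions contain an error, assuming equal, independent behaviour. Even a hypothetical p of 0.05 would mean over half.

Mild Mad2 overexpression can reduce errors, but it delays exit, and extra untagged Mad2 hides the GFP focus, leaving segregation as your readout. Measure the rates under your own conditions. If they are high, collect newborns without a spindle poison.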